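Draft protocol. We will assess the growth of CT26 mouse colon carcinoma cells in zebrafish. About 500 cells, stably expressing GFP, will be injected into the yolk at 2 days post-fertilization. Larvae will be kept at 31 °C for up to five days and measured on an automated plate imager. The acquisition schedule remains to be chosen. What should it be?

Comments. Dye dilution is the usual worry, but these cells make their own label. More important is the stretch of days in which gains could be undone, since a closing measurement shows only the balance. Silenced yeast DNA offers a similar warning: it strongly resists an induced polymerase at first, yet looks poorly protected after prolonged exposure.

Here, cell loss could mask early expansion. Mouse melanoma in yolk can grow and then recede at 5 to 6 days post-fertilization, perhaps through host immunity. CT26 may differ. Reports from different labs include growth, no change and decline in yolk, even for cells that grow elsewhere, so test it.

1. Pilot yolk and perivitelline injections together at 31 °C.
2. Acquire images immediately and every 24 hours.
3. Plot total area times mean intensity relative to baseline.
4. Fix the main analysis on the peak day if one exists. Otherwise, use final over initial burden.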